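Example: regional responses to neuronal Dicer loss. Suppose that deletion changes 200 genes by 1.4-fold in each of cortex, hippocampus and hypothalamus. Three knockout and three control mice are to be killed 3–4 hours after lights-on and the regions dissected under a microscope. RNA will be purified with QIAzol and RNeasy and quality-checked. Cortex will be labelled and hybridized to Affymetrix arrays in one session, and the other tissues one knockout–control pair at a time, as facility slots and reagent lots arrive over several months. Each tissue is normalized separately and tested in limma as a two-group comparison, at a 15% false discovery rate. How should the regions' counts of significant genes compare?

Cortex is processed in one session, whereas each hippocampal or hypothalamic pair carries its own session and reagent-lot effects. Keeping a knockout with a control protects the fold change from bias, but a two-group model ignores that pairing and counts the session differences as replicate noise.

Could that hide a 1.4-fold change, which is only 0.49 log2 units? As a rough illustration, a within-session standard deviation of 0.10 with three mice per group gives a t statistic near 6. Adding a session standard deviation of 0.20 lowers it to about 2.7. Across some 20,000 genes, the first usually survives a 15% false discovery rate and the second usually does not. Normalization removes overall intensity shifts but leaves gene-specific batch effects, and limma's variance moderation cannot remove noise that is widespread.

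Cortex should therefore yield the most significant genes, possibly by a wide margin, despite identical true responses. Include pair as a blocking factor for the other tissues, or store their RNA and process it together, and compare fold changes before claiming regional specificity.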